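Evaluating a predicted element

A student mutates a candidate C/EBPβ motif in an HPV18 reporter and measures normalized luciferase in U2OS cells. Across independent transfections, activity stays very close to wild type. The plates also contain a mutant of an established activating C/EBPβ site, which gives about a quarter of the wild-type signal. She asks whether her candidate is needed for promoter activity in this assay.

Blaming the cells would wrongly discard an informative negative result. Hosts can conceal an activating C/EBPβ site, as C33A does, possibly through its BRM and BRG1 deficiency. Here, however, the established mutant loses activity, so these cultures support such activation. Proceed normally: calculate log2(candidate mutant/wild type) per experiment and check that the mean's 90% confidence interval fits within a predefined equivalence margin. If so, report the motif as dispensable under these conditions. Responses differ among laboratories, so recheck the established mutant whenever you repeat the assay.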